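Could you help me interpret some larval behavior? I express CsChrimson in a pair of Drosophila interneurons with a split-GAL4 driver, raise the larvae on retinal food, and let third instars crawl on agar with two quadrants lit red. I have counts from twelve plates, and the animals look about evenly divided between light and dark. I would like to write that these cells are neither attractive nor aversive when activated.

Such counts arise from two responses combined, one to the activated neurons and one to the light itself. An even split can therefore hide avoidance. Adult empty split-GAL4 controls can approach red light even when empty conventional GAL4 controls do not. That evidence is limited and may not extend to larvae, so measure your baseline. Cross the line carrying both empty hemidrivers to your CsChrimson stock, then feed and test those larvae alongside yours. Report mean experimental preference minus mean control preference, with a confidence interval across plates. A reliably negative difference indicates relative avoidance.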